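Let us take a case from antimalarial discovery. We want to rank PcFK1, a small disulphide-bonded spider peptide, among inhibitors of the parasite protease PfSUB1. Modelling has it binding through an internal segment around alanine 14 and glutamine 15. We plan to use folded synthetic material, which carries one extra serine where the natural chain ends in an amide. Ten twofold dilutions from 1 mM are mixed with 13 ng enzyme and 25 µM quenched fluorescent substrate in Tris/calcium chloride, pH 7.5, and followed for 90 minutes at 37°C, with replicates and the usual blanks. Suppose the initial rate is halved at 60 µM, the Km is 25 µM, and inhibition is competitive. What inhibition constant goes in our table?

The obvious entry is 30 µM. For a competitive inhibitor, Ki = IC50/(1 + [S]/Km), and with substrate at its Km we simply divide 60 µM by two. Our 13 ng of enzyme amounts to roughly nanomolar concentrations in an ordinary assay volume, so binding removes a negligible share of the peptide. Using initial rates also keeps the substrate close to its starting concentration.

We might wonder whether the extra serine makes this the constant of a meaningfully different molecule. For that to happen, the addition would have to disturb the fold, or the natural terminal amide would have to make an important contact with the protease. The fold of a peptide like this is held by its disulphides, however, and our material is already folded with all of its cysteines in their usual positions. The proposed binding segment around alanine 14 and glutamine 15 is internal, far along the chain from the change. One small residue at the end, even with a free carboxylate, is unlikely to shift the affinity enough to matter when we are ranking an inhibitor in the tens of micromolar.

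The straightforward calculation therefore holds. We enter Ki ≈ 30 µM for synthetic PcFK1, competitive, with the uncertainty from our replicates, and give the sequence and assay conditions as we would for any entry. We rank it on that value.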